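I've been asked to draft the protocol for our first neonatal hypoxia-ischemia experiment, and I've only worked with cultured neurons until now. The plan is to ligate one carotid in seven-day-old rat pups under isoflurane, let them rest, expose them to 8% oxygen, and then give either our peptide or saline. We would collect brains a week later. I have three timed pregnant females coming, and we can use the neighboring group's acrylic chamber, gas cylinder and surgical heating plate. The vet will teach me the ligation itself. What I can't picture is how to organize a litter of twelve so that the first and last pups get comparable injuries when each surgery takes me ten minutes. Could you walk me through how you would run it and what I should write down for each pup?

I would run two batches of six, each with three peptide and three saline pups, randomized within sex and coded.

- Operate on the first batch from 9:00 to 10:00, using 3 to 4% isoflurane for induction, 1.5 to 2% for maintenance, and vet-agreed analgesia. Keep anesthesia duration consistent because isoflurane is protective.
- Return pups to the dam once awake. Starting hypoxia at 11:00 gives everyone 60 to 110 minutes of rest.
- Give humidified 8% oxygen for about 90 minutes, watching continuously, then dose at a fixed interval and return them.
- Repeat from 13:00, alternating which treatment goes first in surgery.

Temperature matters more than that spread in rest time. A plate heats acrylic unevenly, so use a water bath or incubator, aiming for pup temperatures of 36 to 37°C. Test the empty chamber beforehand with thermometers and an oxygen meter.

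For each pup, record ID, litter, sex, daily weight, batch, ligation side, anesthesia duration, bleeding, surgery and hypoxia times, chamber position, temperature, oxygen level, dose, treatment code, and any death or exclusion. Use paw tattoos, since dams lick off ink.

Write in humane endpoints, and use the first litter to pilot hypoxia duration, including two shams. The remaining two will give only a preliminary treatment comparison. Stagger the pregnancies if you can, since all three may deliver together.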